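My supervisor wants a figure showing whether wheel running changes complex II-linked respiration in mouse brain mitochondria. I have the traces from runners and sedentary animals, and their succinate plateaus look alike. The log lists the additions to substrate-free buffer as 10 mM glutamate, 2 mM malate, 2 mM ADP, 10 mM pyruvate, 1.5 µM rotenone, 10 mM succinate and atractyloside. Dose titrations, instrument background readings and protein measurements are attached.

These chambers started with glutamate and malate, and nobody added α-ketoglutarate. I look at the opening substrates because they continue to matter after rotenone. When a run starts with α-ketoglutarate and malate, the later succinate rate can be held down enough to make different groups look alike, probably because transamination favours oxaloacetate, which inhibits complex II. Glutamate drives that reaction towards oxaloacetate removal. These runs already have the appropriate background, so I can analyse them in the ordinary way.

1. I will look over the attached titrations to confirm that rotenone and succinate were sufficient, as I would for any dataset.
2. I will select a stable stretch after ADP and pyruvate for the complex I-linked rate, another after succinate for the complex II-linked rate, and a third after atractyloside for the non-phosphorylating rate. The same selection rule will apply to every trace.
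3. I will subtract instrument background, divide by mitochondrial protein and average any technical replicates, so that each mouse contributes one value per state.
4. I will compare absolute succinate rates between runners and sedentary mice and calculate the difference with its confidence interval.
5. I will work out the succinate respiratory control ratio and the ratio of complex I-linked to complex II-linked respiration. These go beside the absolute rates, since a ratio can stay constant when both of its parts move.
6. I will plot the individual animals and list the additions in the legend.

If the plateaus agree and the interval is reasonably narrow, I will report similar complex II-linked capacity in the two groups under these conditions. If it is wide, I will say how large a change remains possible. My wording will concern respiration, because we did not assay the enzyme directly. Nothing here calls for new runs or a warning about masking, and I can make the figure this afternoon.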